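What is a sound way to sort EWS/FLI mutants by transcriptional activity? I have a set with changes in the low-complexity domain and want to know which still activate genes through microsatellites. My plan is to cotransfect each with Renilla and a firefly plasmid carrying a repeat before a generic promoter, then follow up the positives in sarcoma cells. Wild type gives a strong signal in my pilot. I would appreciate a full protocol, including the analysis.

Best answer: Add a native-promoter reporter from the start. A mutant can seem almost dead on an isolated repeat yet equal wild type on the native promoter, while its endogenous activity lies in between. Your wild-type control cannot reveal this, and following up only positives would discard that mutant.

1. Clone about 1.6 kb of the NR0B1 promoter, with its microsatellite and transcription start site, into a promoterless firefly vector. This detects residual activity.

2. Put the same repeat allele alone before a basal promoter. This tests sufficiency. Changing the repeat length is no substitute for native context.

3. As a precaution, build a repeat-free version of each.

4. Test every mutant on both designs with wild type, empty vector and an EWS-domain deletion. Confirm comparable protein levels.

5. For each reporter, divide firefly/Renilla by the empty-vector ratio to get F. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Set the inactive range from replicate variation in the deletion control. Do not average across reporters.

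6. Call a mutant active if it works on both, context-dependent if it works on one, and inactive in these assays if it fails both. Credit the microsatellite only if removing it reduces induction.

7. Take representatives of every class, including negatives, into Ewing sarcoma cells. Deplete endogenous EWS/FLI, express the mutant, and measure many targets, preferably by RNA sequencing. A mutant can rescue some genes and miss others, whether their repeats are near or distant. Compare the fraction rescued and the size and direction of changes with wild-type rescue, which is itself incomplete.

8. Test transformation separately, for example by colony formation, because partial transcriptional rescue does not guarantee it.

The evidence is limited to one mutant, one promoter and one sarcoma line, and the native signal was not directly shown to need the repeat. Compensation by neighboring factors is an unproven explanation. Your paired reporters will show whether your own mutants are affected.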